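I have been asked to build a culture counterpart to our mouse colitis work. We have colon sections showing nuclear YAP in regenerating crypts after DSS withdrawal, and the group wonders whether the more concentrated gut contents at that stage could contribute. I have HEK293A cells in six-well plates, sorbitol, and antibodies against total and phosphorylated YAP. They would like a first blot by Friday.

The dose matters most. I could borrow the usual 0.2 to 0.5 M sorbitol, but that activates LATS and raises inhibitory YAP phosphorylation. Colonic contents gain only about 100 mOsm/kg early in repair, equivalent to 0.1 M, where phosphorylation should fall. Borrowing could give me the wrong sign.

I will make 1 M sorbitol in medium, add 222 µL to each 2 mL well, give controls equal plain medium, and lyse at 20 minutes. I am looking for less phospho-S127 and phospho-S381 relative to total YAP, backed by more CTGF and CYR61 mRNA. If the change is faint, I must resist doubling the dose.

The evidence is thin and other labs' results are mixed, so I will compare 0, 0.05, 0.1, 0.2 and 0.4 M at one density and time, then vary time separately. The crossover probably sits between 0.1 and 0.2 M.

For mechanism, OXSR1 knockout should remove both the fall and the gene induction, while NLK knockdown should spare the fall. Even then, I will not have shown that osmolality activates YAP in our mice.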